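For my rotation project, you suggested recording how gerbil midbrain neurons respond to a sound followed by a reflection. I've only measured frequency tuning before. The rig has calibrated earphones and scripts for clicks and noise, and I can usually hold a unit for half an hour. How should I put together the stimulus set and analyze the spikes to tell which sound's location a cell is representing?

I'd use click pairs with different interaural time differences (ITDs). Find a low-frequency, ITD-sensitive inferior colliculus unit, measure its single-click ITD curve about 20 dB above threshold, and choose a good and a poor ITD.

Present all four lead/lag combinations at delays of 1, 2, 5, 10, 20 and 50 ms, interleaved with each click alone. Thirty repeats at two per second take under seven minutes, leaving time for noise bursts if clicks work poorly.

At long delays, count spikes in separate latency-adjusted windows, subtract the lead-alone contribution from the lag window, and divide by the lag-alone response to get recovery. Where responses overlap, compare total counts with the single-click responses. A cell representing the lead fires strongly for good-then-poor and weakly for poor-then-good, so check those rasters first.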